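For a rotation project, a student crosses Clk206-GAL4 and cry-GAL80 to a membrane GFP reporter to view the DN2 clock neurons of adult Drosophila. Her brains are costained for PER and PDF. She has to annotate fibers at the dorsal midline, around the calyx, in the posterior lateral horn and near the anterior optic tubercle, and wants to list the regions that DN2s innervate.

**1. Why must she first identify every labeled soma in each brain?**

GAL80 can fail in whole groups expressing its promoter's gene. In this genotype, expect CRY-positive s-LNvs and DN1as to stay labeled, so calling everything DN2 inflates the arbor. Each parent-driver type remains a candidate until counterstaining shows it lacks GFP. She should use position, PER and PDF. CRY absence is unreliable because one DN2 can be weakly positive.

**2. How should she divide the fibers?**

She assigns the unwanted cells first. PDF-positive fibers ascending from the accessory medulla belong to s-LNvs. Labeled DN1as, with anterior dorsal somata, explain the calyx and posterior lateral horn branches, even when their descending fiber is invisible. The midline and forward branches are provisionally DN2, and inseparable overlaps stay unassigned.

**3. Can she list the tubercle as innervated?**

She cannot, because mixed labeling can suggest entry although DN2 fibers stop short. She should confirm both branches and their endpoints with independent, narrower drivers, checking their somata too and using 20xUAS-6xGFP for weak lines.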